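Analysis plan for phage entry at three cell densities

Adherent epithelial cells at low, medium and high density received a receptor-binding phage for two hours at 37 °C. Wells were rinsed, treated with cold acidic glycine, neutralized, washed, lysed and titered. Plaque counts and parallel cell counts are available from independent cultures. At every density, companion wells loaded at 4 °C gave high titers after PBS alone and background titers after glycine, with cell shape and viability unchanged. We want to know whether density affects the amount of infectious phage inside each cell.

The usual analysis treats every plaque from an acid-washed lysate as internal phage, and its weakness is that any infectious particle left on the surface counts too. This matters when a phage withstands acid better than the cells do, as can happen with polysialic acid binders, which proteases also inactivate only partly. The remedy there is repeated incubation with excess soluble receptor, thorough washing and subtraction of a matched unlysed titer.

Our cold-loaded wells show that this problem is absent. At 4 °C, phage binds without entering, so those wells held only surface phage. Glycine reduced it to background and left the cells healthy. We will therefore keep the acid-wash data and analyze them in the standard way.

1. We will use plates with well-separated, countable plaques, applying the same counting range at every density.
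2. We will calculate total PFU per well as plaques × fold dilution × lysate volume/volume plated.
3. We will divide each total by the cell count from the corresponding parallel well, so that crowded wells do not appear more active simply because they contain more cells.
4. We will report samples without plaques as below the detection limit and state that limit.
5. We will average replicate wells within each independent culture and treat the culture as the unit of replication.
6. We will compare densities on a logarithmic scale, pairing values from the same culture, and present fold differences with confidence intervals.
7. We will show the cold-loaded controls and viability observations beside the main results, since they justify interpreting the counts as internal.

The outcome will be described as infectious intracellular phage at two hours. Particles inactivated after entry produce no plaques, so cumulative uptake may be greater. Any change of phage or cell line will require a fresh check of both surface removal and cell condition.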